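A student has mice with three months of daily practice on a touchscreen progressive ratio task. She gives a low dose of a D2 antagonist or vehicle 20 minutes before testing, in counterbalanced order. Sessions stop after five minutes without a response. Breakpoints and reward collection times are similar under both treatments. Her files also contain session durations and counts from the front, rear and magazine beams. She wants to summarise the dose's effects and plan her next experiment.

Question 1. Can she report that movement was unaffected?

She cannot yet. Touching the screen and fetching the reward are both rehearsed, cued actions, and these can persist at an exposure that suppresses spontaneous movement. She should predict activity separately and allow for a drop. Training may protect such actions, although that explanation is unproven.

Question 2. What calculation would reveal the missing effect?

For each zone, she should calculate rate = beam breaks / session minutes, since sessions differ in length. She should then subtract each mouse's vehicle rate from its drug rate and estimate the mean difference with a confidence interval. Lower rates across the chamber would suggest motor suppression despite normal collection times.

Question 3. If the rates are lower, what comes next?

She should describe the dose as active and pilot a longer wait before giving more, with fresh vehicle sessions. She should measure both activity and breakpoint again, because evidence on which changes first is sparse and the order can vary with dose and timing.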